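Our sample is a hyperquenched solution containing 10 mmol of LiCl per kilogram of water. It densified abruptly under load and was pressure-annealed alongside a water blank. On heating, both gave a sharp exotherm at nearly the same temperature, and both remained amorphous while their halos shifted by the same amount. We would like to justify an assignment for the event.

Heat release and halo shifts come from whatever makes up the bulk of a glass. At several mole percent LiCl or more, salt can dominate, and relaxation can imitate polyamorphism, making it necessary to look for two distinct glass transitions. That threshold varies between laboratories, so check it when using stronger solutions.

Here the mole fraction is 0.010/(55.5 + 0.010), or about 0.02 mol %. With over 5,000 water molecules per formula unit, nearly all the water lies outside hydration shells. The comparison with the blank therefore stands, and you can assign the usual high-density to low-density transition.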